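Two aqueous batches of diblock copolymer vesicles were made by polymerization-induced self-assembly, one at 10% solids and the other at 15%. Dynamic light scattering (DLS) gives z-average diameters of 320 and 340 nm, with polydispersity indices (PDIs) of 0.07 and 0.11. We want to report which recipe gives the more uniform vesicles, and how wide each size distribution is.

Begin with how the signal arises. Each diffusing particle contributes an exponential decay, weighted by its scattering intensity. Their sum gives

ln g₁(t) ≈ −Γt + (PDI/2)(Γt)²,

where Γ is the mean decay rate. At Γt = 1, the curvature terms for these batches differ by only 0.02. Traces of aggregate can supply that difference, while numerous small spheres contribute little. Consequently, 0.07 does not prove narrowness, √PDI is not a dependable width, and the true order could be reversed.

We need a signal in which width has a large effect. In small-angle X-ray scattering, a thin shell of mid-membrane radius R gives

I(q) ∝ [sin(qR)/(qR)]².

This first vanishes at q = π/R. Averaging over radii with standard deviation σR damps the oscillation by approximately exp(−2q²σR²). At the first minimum, about two thirds survives for a 15% spread, but only about a sixth for 30%. The procedure follows from this contrast.

1. Examine both batches by transmission electron microscopy (TEM) for size range and mixed shapes, because X-rays also underweight small spheres.
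2. Measure X-ray scattering at about 1% w/w, reaching below π/R, here about 0.02 nm⁻¹. Distinguish the radius fringes from the minimum near 2π/T, set by membrane thickness T.
3. Fit separate Gaussians for R and T, using a model for unaggregated, single-walled vesicles if the images justify it. Fix the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Smearing also damps fringes, so model it or omit affected points near the beamstop.
4. Rank by σR/R, treating about 15% as relatively narrow and 30% as broad. These are rough, model-dependent guides.
5. Check the outer diameter, 2(R + T/2 + 2Rg), against the z-average. A match confirms size without establishing uniformity.

Lacking X-rays, size several hundred vesicles, preferably by cryo-TEM. With only DLS, report its two numbers and leave width and ranking unresolved.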